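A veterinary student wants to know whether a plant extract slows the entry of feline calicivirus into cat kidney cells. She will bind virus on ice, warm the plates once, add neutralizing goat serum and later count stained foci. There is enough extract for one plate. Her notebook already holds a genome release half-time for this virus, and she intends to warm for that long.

**1. Borrowing the genome release time is usual, but can leave too few foci. Why?**

Although uptake comes first, measured escape from antibody can take much longer. Astrovirus can need roughly three times as long with serum.

**2. Should she simply triple her interval?**

No. There is no general multiplier, and some viruses escape within minutes.

**3. What should she do?**

Using her own virus, cells and serum without extract, she should sample from zero and five minutes through several hours. She should choose the time when foci with serum reach half of those without.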